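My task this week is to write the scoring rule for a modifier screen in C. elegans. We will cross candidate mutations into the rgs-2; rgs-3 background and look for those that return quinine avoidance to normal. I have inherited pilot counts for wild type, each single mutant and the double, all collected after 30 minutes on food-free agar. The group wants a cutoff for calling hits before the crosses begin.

First I must run all four genotypes at 10, 30, 45 and 60 minutes off food, with wild type scored at every point. The singles flip from weak avoidance to hypersensitivity by about 30 minutes, but the double does so at 45 to 60. Our pilot could therefore make the screening strain look insensitive, and my cutoff could reward mutations that merely hasten its flip.

I will use different animals for each time, testing buffer, 1 mM and 10 mM quinine on at least 40 per condition across three days. That gives precision of only about 20 percentage points, so a tight cutoff will take more. Then I will plot mutant minus same-time wild-type response fractions, check for a genotype-by-time interaction and go beyond an hour if the differences keep growing.

The expected timings are not well established, so I will choose a window where our double is clearly hypersensitive and confirm it on fresh worms before setting the cutoff. Every hit will also get the full series, since a further delay could pass for suppression.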